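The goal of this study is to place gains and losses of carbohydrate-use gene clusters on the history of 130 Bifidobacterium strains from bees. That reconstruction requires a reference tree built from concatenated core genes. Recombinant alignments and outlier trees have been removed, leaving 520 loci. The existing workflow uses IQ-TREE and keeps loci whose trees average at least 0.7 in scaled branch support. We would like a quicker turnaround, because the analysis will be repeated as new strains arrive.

The natural shortcut is to substitute FastTree and leave 0.7 in place, since its supports already lie between 0 and 1. However, its SH-like supports are much higher than IQ-TREE's SH-aLRT values. A filter that would discard around half the loci can end up discarding almost none, with no warning. We will therefore proceed as follows.

1. We will gain speed by running one locus per core with `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`, limiting models through `-mset` if needed. We will budget roughly five times the duration of a FastTree workflow.

2. Each score will equal the sum of internal branch supports divided by their number, including zeros. IQ-TREE scores will be divided by 100, and the starting cutoff will be 0.7.

3. Should FastTree prove necessary, we will run `FastTree -nt -gtr -gamma` in double precision. About 50 representative loci will be scored in both programs, and we will choose the FastTree cutoff that best matches IQ-TREE's decisions, expecting it to exceed 0.7. This calibration is untested, so we will verify it on separate loci. If the programs rank loci very differently, we will stay with IQ-TREE.

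4. We will examine the score distribution and the share passing. If FastTree passes nearly everything, a sample will be rescored in IQ-TREE before those loci are called informative.

5. The reference tree will be inferred from the concatenated selection in IQ-TREE, with model selection and several independent searches.

6. We will build a second tree from all 520 loci and map the clusters onto both, because filtering does not guarantee a more accurate tree. Events that differ will be marked uncertain. Agreement will say little if the filter barely changed the locus set.

7. Every release will state the program, models, cutoff and retained fraction.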